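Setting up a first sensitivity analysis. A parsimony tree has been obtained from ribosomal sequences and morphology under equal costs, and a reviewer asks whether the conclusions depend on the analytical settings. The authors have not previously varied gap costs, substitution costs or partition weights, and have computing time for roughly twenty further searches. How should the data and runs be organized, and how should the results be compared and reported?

Use a small grid of settings chosen in advance, and ask whether each clade behind the paper's conclusions survives across it. Keep equal costs as the primary analysis, and list those clades before running anything.

A practical allocation of the twenty searches is as follows.

- Use nine for gap costs of 1, 2 and 4 times the transversion cost, crossed with transversion to transition ratios of 1, 2 and 4. Weight morphology equal to the transversion cost. This includes a repeat of the original analysis.
- Use four to halve and double the morphology weight, under equal costs and one contrasting setting. Multiply all costs up if integers are required.
- Use two for morphology alone and DNA alone under equal costs, to locate any conflict.
- Reserve five for repeating runs in which an important clade disappears, since an inadequate search can mimic sensitivity.

Keep each gene and the morphology in separate files, with identical taxon names, and generate the scripts from one template. Hold taxa, outgroup, fragment boundaries and search effort constant across the grid. With direct optimization, costs also change the inferred homologies. With a fixed alignment, gaps must be scored as characters for their cost to matter, and testing the alignment itself requires realigning. A cheap safeguard is to rescore every run's best trees under the other settings, because finding a shorter tree exposes a failed search.

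If direct optimization was used, the alignment can shift to suit morphology even under equal costs, which the grid may miss. Spend one reserve search repeating the primary analysis with positions fixed wherever secondary structure is reliable, optimizing only ambiguous regions and keeping non-homologous helices in separate fragments. Suspect hidden conflict if this restores a strong DNA clade that the original tree lacked.

Compare the strict consensus from each setting, scoring each focal clade as recovered, unresolved or contradicted. Raw lengths aren't comparable across costs or alignment constraints. Choosing a setting by an incongruence index requires separate partition searches at every setting, which exceeds this budget and isn't needed here.

Report the original tree with jackknife or bootstrap values (Bremer under direct optimization, where resampling draws whole fragments) and a small shaded grid at each key node, and put the scripts and all consensus trees in a supplement. Recovery across settings measures stability, which is distinct from support. Tell the reviewer which conclusions hold throughout, and qualify those that depend on particular costs.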